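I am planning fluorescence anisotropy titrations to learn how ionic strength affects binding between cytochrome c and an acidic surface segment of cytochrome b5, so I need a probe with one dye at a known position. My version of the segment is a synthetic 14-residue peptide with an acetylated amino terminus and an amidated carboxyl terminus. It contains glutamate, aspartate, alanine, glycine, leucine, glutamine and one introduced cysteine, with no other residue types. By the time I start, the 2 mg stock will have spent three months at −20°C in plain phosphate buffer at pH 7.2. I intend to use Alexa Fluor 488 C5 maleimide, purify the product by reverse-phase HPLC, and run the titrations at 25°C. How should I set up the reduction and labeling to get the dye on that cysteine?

Your peptide makes selectivity easy. It has no lysine, histidine or free amino terminus, so the cysteine is the only good target for a maleimide near neutral pH. After three months in phosphate without reductant, however, some may be disulfide dimer, so reduction is worthwhile.

The usual shortcut is to add excess TCEP and leave it in. Although TCEP has no thiol, it does react with maleimides and could consume much of your dye. DTT would compete directly. Removing either on an ordinary protein desalting column risks losing a peptide this small. Immobilized TCEP avoids both problems, because you can simply filter it out.

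You also cannot measure this peptide at 280 nm, since it has no aromatic residues. Measuring free thiol solves that and tells you whether reduction worked.

I would therefore dilute a portion to roughly 0.5 mM in degassed 50 mM phosphate with 1 mM EDTA at pH 7.0, and mix it with about a tenfold excess of immobilized TCEP for an hour at room temperature. Spin out the resin and check a small aliquot with Ellman's reagent. Immediately add 1.5 to 2 equivalents of dye per thiol, freshly dissolved in dry DMSO, keeping DMSO below 10%. React for two hours in the dark, then acidify and purify by reverse-phase HPLC, monitoring at 214 nm and in the dye's visible band.

Confirm the collected product by mass spectrometry, looking for one dye and for the extra 18 Da that indicates succinimide ring opening. That hydrolysis adds a negative charge, which could matter in an ionic strength series, so store the probe dry and frozen.

I expect most of the reduced peptide to label, and I am very confident that the dye will be on the cysteine, though less certain of the recovery from an aged stock.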